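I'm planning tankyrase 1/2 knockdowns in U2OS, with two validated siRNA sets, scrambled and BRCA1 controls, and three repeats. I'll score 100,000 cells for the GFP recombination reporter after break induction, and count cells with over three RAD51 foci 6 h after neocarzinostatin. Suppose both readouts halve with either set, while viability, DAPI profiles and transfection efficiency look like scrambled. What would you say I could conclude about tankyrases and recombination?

The reporter signal requires a cell to receive the nuclease, cut the reporter, repair it by gene conversion, survive and express GFP. Cells could drop out at any of these steps without a recombination defect, particularly by accumulating in G1, where recombination is largely unavailable. Halving the signal that way would require a large loss of S and G2 cells, which the DAPI profiles would reveal. Matching viability and transfection likewise argue against selective loss or poor delivery. Reduced cutting or GFP expression remains possible, but neither would explain fewer RAD51 foci after chemically induced breaks.

The focus count follows a separate route, from neocarzinostatin damage through end resection to RAD51 loading and eventual removal. Fewer positive cells at six hours could mean faster completion of repair, but that would not halve the accumulated GFP product. Delayed loading is possible and would itself be a defect. The threshold of more than three foci does limit the quantitative reading, because a modest fall in foci per cell can move many cells below it. Halving the positive fraction need not mean halving RAD51 loading.

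Both assays share the siRNA treatment, and RAD51 is susceptible to off-target silencing. However, two sets with independent sequences would each have to produce a similar unintended defect, which is unlikely. A RAD51 blot and rescue with siRNA-resistant tankyrase would strengthen the attribution.

The supported conclusion is that tankyrases promote efficient homologous recombination in U2OS cells, most likely at or before RAD51 focus formation, and that the effect is not explained by gross changes in cell cycle, survival or transfection. The results would not establish whether they act directly at breaks, whether their catalytic activity is needed, or which paralogue matters if both are depleted together. Residual activity after partial knockdown also leaves open whether they are essential.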